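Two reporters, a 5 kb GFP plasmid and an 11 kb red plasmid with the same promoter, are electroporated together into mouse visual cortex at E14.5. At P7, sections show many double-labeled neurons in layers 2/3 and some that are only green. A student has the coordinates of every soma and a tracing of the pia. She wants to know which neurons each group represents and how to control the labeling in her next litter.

Start with delivery. If the large plasmid simply supplied fewer copies and diluted out sooner, red would mark early-born neurons, and green-only cells would lie on top. That argument assumes both plasmids enter the same cells.

But the field must pull DNA through tissue, which appears to sieve it like a gel. Long or relaxed molecules mostly reach cells lining the ventricle. Short, supercoiled ones also reach older cells already leaving. The surface cells produce later neurons, which migrate past their predecessors. Double-labeled neurons should therefore lie superficially, above a green-only fringe. The procedure follows from this.

1. Mobility sets reach, so match length and supercoiling for co-expression, or keep unequal lengths for staggered cohorts. Keep stocks cold and inspect them uncut on a gel.

2. Copy number scales as mass divided by length, so 1 µg/µL of GFP plasmid needs 2.2 µg/µL of red. This respects the ceiling of about 4 µg/µL total, but does not equalize reach.

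3. Little Cre is needed to switch a cell. If red is too faint, use a small two-color switchable reporter at 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells should lie higher. Titrate each stock between hemispheres toward equal color counts. Around 150 ng/µL can erase the unswitched color and dim the other.

4. Age and field strength vary among embryos, so calculate within each brain: offset = mean pial distance of green-only somata minus that of double-labeled somata. Each animal supplies one replicate. Expect roughly 30–40 µm, with broad overlap.

5. Deep cells are generally dimmer, so swap fluorophores to exclude a detection effect. Also confirm that equal-length reporters co-express with no offset.

This reasoning gives only a direction, so measure your pair's offset in a pilot. Evidence is sparse, especially for supercoiling, and penetration is inferred from expression.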